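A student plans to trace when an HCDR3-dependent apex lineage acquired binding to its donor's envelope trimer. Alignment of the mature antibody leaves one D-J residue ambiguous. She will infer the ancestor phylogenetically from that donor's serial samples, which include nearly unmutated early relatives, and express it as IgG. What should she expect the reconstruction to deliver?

Heavy somatic mutation often obscures ancestry, but the early relatives largely remove that difficulty.

She is relying on one individual, and a single outcome of a chance process may be unrepresentative. Were this ancestor used to screen vaccines, an unusual junction might make a weak immunogen seem adequate, and the most frequent residue in unexposed repertoires would be the appropriate choice.

For that mismatch to arise, the conclusion must extend to other people. Hers concerns the descendants of one recombination event, which is exactly what lineage methods reconstruct. She should expect an estimate of this donor's ancestral junction, with a probability for the residue in question, however rare it is elsewhere. She should align the nucleotides, build the tree, and test the best-supported ancestor and intermediates for binding as usual.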